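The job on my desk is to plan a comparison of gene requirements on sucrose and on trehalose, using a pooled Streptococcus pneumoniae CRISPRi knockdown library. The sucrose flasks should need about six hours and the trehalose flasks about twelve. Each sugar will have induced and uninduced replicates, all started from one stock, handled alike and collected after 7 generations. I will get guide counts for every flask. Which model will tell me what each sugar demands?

A hasty adjustment for twelve hours against six would halve the trehalose effects and invent differences between the sugars. I do have to take care when doublings differ. In pooled pneumococcal CRISPRi, log2 fold changes from 7-generation and 14-generation conditions are not proportional, so dividing by generations can mislead. But both of my sugars get 7 generations and identical handling, which leaves no gap in doublings to correct. I will give DESeq2 the raw counts, fit ~ sugar * induction, and take my candidates from the interaction term.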